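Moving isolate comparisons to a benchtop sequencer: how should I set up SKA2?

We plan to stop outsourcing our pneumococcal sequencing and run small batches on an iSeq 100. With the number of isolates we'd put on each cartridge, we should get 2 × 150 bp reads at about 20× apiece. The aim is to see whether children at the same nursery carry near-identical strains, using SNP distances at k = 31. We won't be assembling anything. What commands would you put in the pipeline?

Set `--min-count` yourself when you run `ska build`, and expect to use about 3 at that depth.

Left alone, SKA2 requires five sightings of a split k-mer before it keeps it. This screens out sequencing errors, but 20× in reads is at best 16× in 31-mers, and less once low-quality bases are filtered. Many real k-mers miss the bar and take their SNPs with them. You can lose well over half the differences between two isolates, so children with distinct strains may seem to share one.

A count of 3 gets recall back to roughly 90%, comparable to mapping with Snippy, and seldom adds false SNPs. That figure applies to simulated reads, so use your first cartridge to fix the exact setting.

Start with the lowest-yield isolates:

`ska cov sample_R1.fastq.gz sample_R2.fastq.gz -k 31`

Look at the fitted cutoff and at the valley between the error peak and the main coverage peak. Either is a starting point, and the valley may be more sensitive. Don't keep the default just because the main peak is above 5.

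Then list a few isolates in `pilot.tsv`, with a name and two read files per line, and build them both ways. Supposing you picked 3, the commands are:

`ska build -f pilot.tsv -k 31 --min-count 5 -o pilot5`

`ska build -f pilot.tsv -k 31 --min-count 3 -o pilot3`

Run `ska distance` and `ska nk` on both output files, and compare SNP distances, missing sites and split k-mers per isolate. A pneumococcus should have around two million. Far more points to errors or contamination, which you should track down. If totals remain far lower, put fewer isolates on each cartridge or cross-check by mapping. If the lower count leaves fewer sites missing and brings totals close to genome size, write it into the pipeline, rebuild the whole batch and take your distances from there.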